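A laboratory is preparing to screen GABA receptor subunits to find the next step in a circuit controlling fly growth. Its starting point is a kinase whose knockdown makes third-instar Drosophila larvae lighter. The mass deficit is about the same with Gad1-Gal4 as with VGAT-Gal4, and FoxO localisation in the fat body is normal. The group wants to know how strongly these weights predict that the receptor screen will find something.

Start from what produces a deficit. A driver removes the kinase wherever it is active, whatever transmitter those cells use. Assuming for illustration that effects add, we can write:

D(VGAT) = G₁ + N₁ + I

D(Gad1) = G₂ + N₂

Here D is control mass minus knockdown mass within one sex. I comes from the growth-regulating insulin-producing cells (IPCs), which only VGAT-Gal4 labels. G and N come from the remaining GABA-positive and GABA-negative cells, with subscripts because the common lines have different larval patterns.

The deficits can match with both G terms at zero, so agreement cannot justify the screen. Normal FoxO does not set I to zero, since IPCs seem able to alter size without insulin-like peptides.

To isolate I, add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown and its controls:

I ≈ D(VGAT) − D(VGAT with IPCs protected)

This application is unproven, and incomplete protection underestimates I, so confirm restored kinase staining and cross-check with Ilp2-Gal4 knockdown. The remainder still contains N₁. Establishing either G term requires an intersectional experiment validated by GABA staining.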